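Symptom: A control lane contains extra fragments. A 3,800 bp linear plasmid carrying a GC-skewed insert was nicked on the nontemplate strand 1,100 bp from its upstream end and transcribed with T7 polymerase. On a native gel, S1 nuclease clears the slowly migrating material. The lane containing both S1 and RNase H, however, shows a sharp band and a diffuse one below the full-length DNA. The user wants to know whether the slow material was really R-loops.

Most people first add more RNase H, expecting complete RNA removal to restore an S1-resistant duplex. That expectation suits intact DNA. At a nick, the displaced strand has a free end and can fold on itself, apparently into ordinary hairpins. Removing the RNA then uncovers template DNA that the flap is slow to cover, and S1 cuts through it.

Check the sizes before changing reagents. A gap of 100–200 nucleotides predicts a sharp 1,100 bp fragment ending at the nick and a smear at 3,800 − 1,100 − gap, or about 2,500–2,600 bp. Much DNA should stay full length.

Repeat with nicked and unnicked DNA, transcribed and untranscribed, using neither enzyme, each alone, and both simultaneously. Use an S1 dose that barely cuts nicked, untranscribed DNA. Products that are strong only with nicking, transcription and both enzymes support R-loops starting at the nick. Verify RNA removal separately by loss of the S9.6 antibody supershift.

Evidence for this behavior comes from one sequence region, so predict the folding of your own flap. One that folds poorly may simply reanneal.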